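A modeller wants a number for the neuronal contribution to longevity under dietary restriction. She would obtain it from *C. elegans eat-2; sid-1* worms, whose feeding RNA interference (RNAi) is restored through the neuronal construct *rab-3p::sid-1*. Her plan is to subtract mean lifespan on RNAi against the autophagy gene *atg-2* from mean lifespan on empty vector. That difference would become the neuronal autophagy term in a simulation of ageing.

This strain's intestine also responds to RNAi. Therefore, measured loss = neuronal effect + intestinal effect + their interaction. Intestinal autophagy knockdown alone costs *eat-2* worms around 10–20% of lifespan, so the second term cannot be assumed zero.

To test it, compare growth from hatching on gut-specific *elt-2* RNAi and empty vector in this strain, its unrescued parent and an RNAi-competent strain. Only the last should respond. Even then, later leakage is possible, so try gut-reporter silencing in aged adults against the parent. Until the gut is excluded, model one term for neurons, intestine or both.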